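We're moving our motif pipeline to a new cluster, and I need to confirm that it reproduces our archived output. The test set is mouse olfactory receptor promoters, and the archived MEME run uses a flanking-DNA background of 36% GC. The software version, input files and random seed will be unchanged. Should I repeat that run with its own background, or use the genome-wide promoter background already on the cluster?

Most people would first fear differences between software releases, but you are keeping the same version.

What catches my eye is a reference that shares the bias of the sequences being searched. Such a reference makes real patterns of similar composition look ordinary. In AT-rich promoters it can keep homeodomain sites out of the results, although a genome-wide promoter background recovers them.

That may well happen in your run. It would only mislead you, though, if you read the list as an account of what binds these promoters. You are asking whether two machines give the same answer, and a motif hidden on the old one should be equally hidden on the new. Changing the background would introduce differences unrelated to the move.

Take your first option. Use the archived background file and command, then compare motifs, site coordinates and scores, allowing for rounding.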